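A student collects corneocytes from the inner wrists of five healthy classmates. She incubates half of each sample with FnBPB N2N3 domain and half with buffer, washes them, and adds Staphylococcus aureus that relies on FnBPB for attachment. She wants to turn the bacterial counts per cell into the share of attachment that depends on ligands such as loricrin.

Write the untreated count as U = L + R, where L uses those ligands and R is the remainder. Pretreatment blocks a fraction f, but bound domain may capture B additional bacteria through their FnBPB, even without added zinc. Thus T = (1 − f)L + R + B, and U − T = fL − B. Capture can cancel the entire decrease.

To remove B, block with the loricrin-binding ClfB domain. Then (U − T)/U estimates the share blocked, provided a nonbinding domain has no effect. Score clumps too, since they hint at B. That term remains hypothetical, so test whether immobilised FnBPB captures only FnBPB-positive bacteria.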